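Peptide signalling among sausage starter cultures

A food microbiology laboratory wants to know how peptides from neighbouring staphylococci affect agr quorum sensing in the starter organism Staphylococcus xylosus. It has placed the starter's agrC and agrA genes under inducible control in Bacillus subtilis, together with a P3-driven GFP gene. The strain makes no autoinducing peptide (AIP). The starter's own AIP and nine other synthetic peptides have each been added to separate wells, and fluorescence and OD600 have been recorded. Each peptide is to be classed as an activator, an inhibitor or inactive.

These wells cannot settle the classification, because a peptide that inhibits agr in its native species can activate a B. subtilis reporter when added alone. With S. aureus AgrC-I, for example, expect the native inhibitor AIP-III to give roughly 70% of the cognate response. Evidence covers few receptors and peptides, so the behaviour of the S. xylosus receptor must be established directly.

1. Define F as blank-corrected fluorescence divided by OD600. Measure it in uninduced cells, induced cells with vehicle, and induced cells with saturating cognate AIP. Basal AgrA activity can leave only about a twofold gap between the last two. If background is high, examine an AgrA-only strain and titrate the inducer, rechecking growth and inhibitor responses.

2. Add several known inhibitors alone, including noncognate natural AIPs, to see which ones activate this strain. If none are known, identify some in S. xylosus first.

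3. Score each candidate alone as (F_sample − F_vehicle)/(F_cognate − F_vehicle). Keep negative scores, which may reflect inverse agonism. Treat positive scores as provisional, since native inhibitors can reach one half or more.

4. Combine every candidate with cognate AIP and compare it with cognate AIP alone. Apparent activators especially need this test. A peptide that raises the signal alone but lowers it in the mixture is a partial agonist in the reporter and may be an inhibitor in the starter. Conditions suited to an S. epidermidis reporter, 1 µM candidate against 200 nM cognate AIP, are a starting point for a pilot.

5. Rank the peptides by dose–response curves, because quite different agonists can look identical at one high concentration.

6. Confirm each important effect with a reporter in S. xylosus itself. Moving the whole agr operon into B. subtilis does not replace this check, as native inhibition can be lost there too.

Until that confirmation is complete, report both the direction and the size of each effect as properties of the B. subtilis strain.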